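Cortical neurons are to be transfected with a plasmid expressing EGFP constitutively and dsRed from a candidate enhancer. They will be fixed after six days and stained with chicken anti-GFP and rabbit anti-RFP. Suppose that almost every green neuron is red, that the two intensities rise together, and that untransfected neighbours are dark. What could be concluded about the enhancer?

The test signal is measured by a probe in cells that all contain a reference protein. A probe that also binds the reference will report activity wherever the reference occurs, and in step with its amount.

Here EGFP is the reference, so a silent or selective enhancer could appear active in all neurons. Dark neighbours do not help, since they lack EGFP, and correlated intensities fit either cross-reaction or varying plasmid dose.

No conclusion about the enhancer is yet justified. Some rabbit anti-RFP antibodies recognize EGFP, so cells expressing only EGFP stain in both colours, whereas those expressing only dsRed stain in one. Neurons given a plasmid with no dsRed gene, at comparable EGFP levels, should be stained identically and prove red-negative. Alternatively, native dsRed can be imaged on spare coverslips without anti-RFP, accepting that weak expression may be missed.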